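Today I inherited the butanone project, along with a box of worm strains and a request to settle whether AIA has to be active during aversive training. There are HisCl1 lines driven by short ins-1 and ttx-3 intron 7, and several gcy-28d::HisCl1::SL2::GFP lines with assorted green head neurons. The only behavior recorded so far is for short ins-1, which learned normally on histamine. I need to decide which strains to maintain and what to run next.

The usual move is to keep the cleanest AIA line and discard the rest, but that can hide a real contribution. Other neurons may compensate when AIA alone goes quiet. I should find a broad line with a defect, then give it back a working AIA and see whether learning returns.

First I will score how often each neuron is green in each gcy-28d line, since this promoter varies greatly between transgenes. I want reliable AIA expression together with the extra cells.

Next I will condition food-deprived worms for 90 minutes with or without 1 mM butanone, crossed with or without 10 mM histamine. After three washes, they go onto histamine-free assay plates. I will test the odor-by-histamine interaction by two-way ANOVA. A usable line must learn without histamine and retain normal attraction after histamine alone.

Then comes the decisive experiment. Into an impaired line I will inject equal concentrations of sense and antisense HisCl1 plasmids under the long ins-1 promoter. Restored learning on histamine would implicate AIA. The equivalent unc-4 constructs will test AVF.

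Double-stranded RNA can travel, so I will also target GFP with those promoters and check that only the intended cells lose fluorescence. ASI is awkward because its label can be faint and ins-1 may cause knockdown there too.

I will run the restricted drivers alongside, singly and combined, setting aside any combination that learns badly without histamine. Normal learning in these, plus rescue in the broad line, would suggest redundancy, though weaker silencing would remain possible.

Finally, I will cross-check with gcy-28d::unc-103(gf), scoring its expression separately. That silencing is chronic, so it cannot establish timing, and undetected expression elsewhere could contribute.

If sparing AIA works, I will attribute the defect to a circuit that includes AIA, leaving its partners unnamed and limiting the claim to aversive butanone learning.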